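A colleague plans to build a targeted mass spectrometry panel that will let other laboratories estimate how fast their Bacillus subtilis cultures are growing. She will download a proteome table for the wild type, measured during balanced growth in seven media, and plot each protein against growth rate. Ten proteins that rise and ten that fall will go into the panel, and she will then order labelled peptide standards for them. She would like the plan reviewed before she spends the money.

Most people would rank the slopes in that table and pick from both ends. But the panel must work in other people's cultures, and one table cannot show that it will. In B. subtilis, roughly a third to a half of genes fail to keep the same slope sign across datasets, counting those with nearly flat slopes. Whether this reflects measurement error or real responses to different environments is unresolved. Her plan chiefly needs a comparison with independent data.

She should gather other wild-type, steady-state proteomics or ribosome profiling datasets, each covering at least a twofold range of growth rates, map them to one reference genome, and convert them to copy fractions. In each, she should keep genes detected in at least half the conditions and add a pseudocount near the smallest detected fraction, such as 10⁻⁸.

Next she should regress ln(fraction) on growth rate one dataset at a time, saving the slope k and standard error SE, and repeat with zeros treated as missing to expose slopes driven by non-detection. The essential output is a table of sign agreement and slope spread for every candidate, with each dataset's own rank and linear trends.

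For genes found in most datasets, she can calculate Σ(k/SE²)/Σ(1/SE²), checking that no small dataset dominates through an accidentally tiny error. This is a weighted average of those sources, and it has not been shown to predict new data.

She should include many conditions, although no sufficient number is known. If she also reports a genome-wide association, she should draw 100 random subsets of the pooled conditions at each of several sizes, drop datasets left with fewer than three, rebuild the consensus and refit with z-scored slopes. An association still strengthening at full size has not settled.

My recommendation is to hold the order. She should report every dataset's slopes, regard markers supported by only one as unconfirmed, and buy standards for candidates on which the datasets agree.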